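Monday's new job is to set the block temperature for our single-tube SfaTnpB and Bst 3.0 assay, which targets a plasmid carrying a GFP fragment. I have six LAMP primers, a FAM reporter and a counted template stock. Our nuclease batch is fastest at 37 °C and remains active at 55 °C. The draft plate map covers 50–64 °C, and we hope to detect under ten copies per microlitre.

That map is centred about ten degrees too high. Surviving 55 °C alone doesn't mean SfaTnpB will report there in the mix, and hot wells could make ladders yet stay dark. Repeated reporter cleavage means I can afford amplification too weak to see.

I'm redrawing it as 42, 44, 46, 48, 50, 52 and 54 °C, each with 1,000 copies and a no-template partner. Only the FAM difference counts. The bottom two settings are untested territory, included for bracketing.

Alongside, I'll measure cleavage on equal portions of heat-inactivated amplicon, adding primers and polymerase separately and together. If they suppress it, I'll try primers at one third and dilute polymerase and the other LAMP reagents by 30%, keeping 250 nM nuclease, 750 nM guide and 250 nM reporter.

Tomorrow I'll take that mix through replicate plasmid dilutions at the cooler settings and keep whichever consistently reaches lowest with negative controls. I anticipate about 48 °C for 40 minutes, though our primers may differ. Sign-off waits for agreement with qPCR on cell extracts and related non-target constructs.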